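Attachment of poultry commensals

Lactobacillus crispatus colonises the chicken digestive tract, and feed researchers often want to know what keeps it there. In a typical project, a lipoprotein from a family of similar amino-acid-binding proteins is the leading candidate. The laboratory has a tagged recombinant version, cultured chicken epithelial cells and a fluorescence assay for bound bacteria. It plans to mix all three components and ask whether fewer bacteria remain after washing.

The outcome depends chiefly on which form of the protein goes into the well. An intact molecule with affinity for both lactobacilli and epithelium couples them together. Counts can rise more than tenfold, and a true adhesin may be discarded for failing to inhibit.

Begin with two cytometry tests, one on whole bacteria and one on chicken cells, including detection antibody alone in each. Two positive results call for truncation. Keep the predicted ligand-binding domain and cut away the N-terminal region, since loss of the signal peptide may not be enough. Revise the boundaries until only the chicken cells stain.

The adhesion plate should carry three series: truncated, intact and irrelevant protein. Supply each together with the bacteria for an hour at 0.1, 1 and 10 µg/ml, adding higher doses if saturation requires them. Express bacteria per cell as a fraction of the irrelevant-protein value.

Opposite responses, down with the truncated form and up with the intact form, point to coupling and a role in attachment. An unchanged count with the intact form settles nothing. With a verified, saturating fragment, it suggests that other adhesins suffice, and another cell line should be tried.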